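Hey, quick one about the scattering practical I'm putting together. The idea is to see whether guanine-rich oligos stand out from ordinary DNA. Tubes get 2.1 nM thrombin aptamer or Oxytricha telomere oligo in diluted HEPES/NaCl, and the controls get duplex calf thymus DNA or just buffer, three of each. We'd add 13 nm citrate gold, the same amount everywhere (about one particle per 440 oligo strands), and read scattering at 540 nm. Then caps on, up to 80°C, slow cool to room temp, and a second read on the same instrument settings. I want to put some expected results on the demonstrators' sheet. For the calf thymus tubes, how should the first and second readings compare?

They should be about the same, with both close to the buffer-plus-gold readings. Calf thymus DNA won't form appreciable quadruplex, and any that melts and re-pairs has no particular reason to pull particles together.

I did wonder about heating the gold along with it, but citrate gold is made at the boil, so 80°C won't reshape it. At roughly 5 pM particles in dilute salt, aggregation should be slight too. The caps limit evaporation, you're reading back at room temperature, and the buffer tubes go through the same cycle for comparison. For the sheet, I'd put "Calf thymus DNA: little or no change after annealing, within the variation between replicates."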